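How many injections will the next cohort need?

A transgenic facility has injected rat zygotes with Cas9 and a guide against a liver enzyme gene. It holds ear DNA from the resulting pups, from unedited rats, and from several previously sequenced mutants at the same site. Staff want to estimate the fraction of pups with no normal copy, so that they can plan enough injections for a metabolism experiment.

Start with how the alleles arise. Cas9 cuts about three bases before the PAM, and repair usually leaves indels touching the last five protospacer bases. A 20-base wild-type primer ending just before the PAM, or on its first base, therefore mismatches most mutants near its 3′ end.

Ideally, no band would then identify every biallelic mutant. But at 1.5 mM MgCl₂, Taq sometimes extends that mismatch. The product incorporates the primer, so its descendants match perfectly and amplify normally. Mutants then appear to carry wild type, and the facility injects too many zygotes.

It follows that the initial mispriming must be suppressed. Hotter annealing and lower magnesium can each do this. Labs differ on whether heat alone is enough, so test both locally.

1. Amplify 400–500 bp around the cut. Failures are uninterpretable.
2. Pair the wild-type primer with one of similar Tm 150–200 bp downstream.
3. On wild type and known mutants, including one-base indels, run an annealing gradient in ordinary mix for 16–30 cycles, including Tm +4 °C.
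4. Also test 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂. Each 25 µl contains 10 mM Tris pH 8.3, 50 mM KCl, 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng amplicon. After 1 minute at 95 °C, run 40–45 cycles of 95 °C for 15 seconds, annealing near or above Tm for 10 seconds, and 72 °C for 40 seconds.
5. Work just above where wild type disappears, often 0.8–1.0 mM, or use hotter annealing if it suffices. Require triplicate wild-type bands and blank mutants, and check detection of 1% wild type.
6. Run pups and controls under standard and selective conditions. Sequence selective negatives, since in-frame alleles may function.

Divide confirmed mutants by interpretable pups to obtain p. Obtaining N mutants takes about N/p pups, though indels farther from the PAM can escape counting.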